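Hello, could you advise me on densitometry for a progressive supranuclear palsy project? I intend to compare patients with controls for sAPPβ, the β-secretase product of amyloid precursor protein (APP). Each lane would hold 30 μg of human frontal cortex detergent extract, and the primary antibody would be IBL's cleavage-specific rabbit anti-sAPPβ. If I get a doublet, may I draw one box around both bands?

Yes, use one box. Pooling bands goes wrong in such extracts with Millipore's antibody against APP's Kunitz protease inhibitor (KPI) domain, which picks up an unidentified protein near 100 kDa. Whatever that protein turns out to be, your IBL antibody does not detect it.

Your lower band is sAPPβ from APP695, the splice form without KPI, and your upper band is sAPPβ from the longer forms. Excluding either would discard real signal. Integrate the doublet, subtract local background, correct for loading and compare total sAPPβ between patients and controls.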